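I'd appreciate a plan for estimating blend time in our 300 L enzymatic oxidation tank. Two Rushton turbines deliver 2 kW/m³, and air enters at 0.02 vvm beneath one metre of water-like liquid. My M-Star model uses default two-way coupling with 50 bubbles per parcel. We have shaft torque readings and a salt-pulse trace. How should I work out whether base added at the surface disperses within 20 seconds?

Grouping bubbles can seriously slow a simulated flow when the gas drives it, as in an airlift. M-Star has by default scaled parcel force with the square root of bubble count, and reproducing individual tracking there calls for a coupling exponent of 1. In your tank, however, the turbines supply 2 kW/m³, while the rising air supplies only a few watts per cubic metre. The impellers set the circulation, so keep your parcel settings and do an ordinary blend-time calculation.

Run until torque and mean velocities have settled, and compare the torque with your readings. Release a passive tracer where you added the salt, then check the simulated response at the probe position against your trace.

Next, release tracer at the base inlet and monitor points near the surface, between the turbines and close to the floor. Take the blend time as the time after which all points stay within 5% of the final concentration. Repeat at a few release times and on a finer grid, and compare the resulting range with your 20-second target.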